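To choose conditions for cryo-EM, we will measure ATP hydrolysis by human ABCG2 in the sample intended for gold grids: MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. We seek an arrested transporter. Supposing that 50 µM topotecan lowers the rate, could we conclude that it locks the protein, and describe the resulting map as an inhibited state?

Comment on the draft. This infers that molecules have stopped from a fall in their average speed. The same fall occurs when they all keep moving, but exchange a quick cycle for a slower one. Empty ABCG2 cycles rapidly in these discs, so topotecan can reduce hydrolysis while turnover continues, and you would be labelling a working intermediate as arrested.

The decrease is expected, and depends on reconstitution. Topotecan is transported and stimulates ABCG2 in liposomes. In discs it lowers the rate, probably by slowing closure without blocking it, whereas the smaller estrone-3-sulfate drives even that high basal rate upward.

Titrate topotecan beside a known inhibitor, with drug-free and estrone-3-sulfate controls on the same batch. Continued cycling should leave a plateau above the inhibitor's. Describe the topotecan sample as under turnover, and use the inhibitor for your arrested state.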